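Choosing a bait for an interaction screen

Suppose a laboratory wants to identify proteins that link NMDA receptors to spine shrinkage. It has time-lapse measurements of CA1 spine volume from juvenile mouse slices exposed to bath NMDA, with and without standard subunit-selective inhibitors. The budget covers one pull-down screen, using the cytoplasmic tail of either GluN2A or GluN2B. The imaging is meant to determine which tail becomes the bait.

A quick reading would discard the right bait, because spines keep shrinking in the GluN2B inhibitor Ro 25-6981. This allosteric drug can halve receptor current, but the structural signal depends on agonist binding and the GluN2B tail and needs no current. Before choosing, block the binding step. Expose slices to the glutamate-site competitor conantokin-G at 2 µM for 40 minutes before imaging and for the whole session. If most of the shrinkage seen in vehicle is lost, select GluN2B, ideally with genetic confirmation because the peptide's selectivity is not fully established.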